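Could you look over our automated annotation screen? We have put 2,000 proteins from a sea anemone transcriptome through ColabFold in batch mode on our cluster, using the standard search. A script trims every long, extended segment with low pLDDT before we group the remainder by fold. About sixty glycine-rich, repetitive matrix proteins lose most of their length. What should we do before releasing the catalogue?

Add a depth check ahead of trimming. The standard MMseqs2 search can miss low-complexity matches, so your script may be discarding regions simply because AlphaFold2 received no alignment for them.

Have it count non-gap sequences in every column and flag sparsely covered repeats. Send those proteins, unmasked and in pieces under about 1,000 residues, through Jackhmmer against UniRef90, small BFD and MGnify. Merge the hits, verify that repeat depth rose, and refold. List recurring topologies as provisional, with both searches recorded, since repeats can attract spurious folds and need experimental confirmation.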